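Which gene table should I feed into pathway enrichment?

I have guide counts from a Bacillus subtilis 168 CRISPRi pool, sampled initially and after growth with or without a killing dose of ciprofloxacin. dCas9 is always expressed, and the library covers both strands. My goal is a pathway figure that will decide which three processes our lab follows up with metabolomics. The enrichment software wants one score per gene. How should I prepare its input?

Split your guides by strand and build two tables. Strong, coding-strand guides against ribosomal genes usually vanish before treatment, so a conventional table can omit translation altogether. Template-strand guides persist and partially repress these dosage-sensitive genes.

Calculate log2(stressed/untreated) from guide frequencies, average per gene within each strand class, and take Z = (gene mean − control mean)/control standard deviation, using non-targeting controls. Run enrichment separately on genes with at least two well-counted strong guides and on the template-strand table. Expect ribosomal genes to shift toward tolerance together in the latter. Confirm with colony counts before committing to metabolomics, since slow growth can mimic protection.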